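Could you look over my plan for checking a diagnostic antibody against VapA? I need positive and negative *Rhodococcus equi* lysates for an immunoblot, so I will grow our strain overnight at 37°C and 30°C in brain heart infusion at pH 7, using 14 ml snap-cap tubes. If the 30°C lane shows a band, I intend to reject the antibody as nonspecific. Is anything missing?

Grow both cultures and their starters in glass. Some plastic tubes switch on vapA at 30°C, so your negative lane could contain real VapA and make you reject a good antibody. Glass-grown 30°C cells should give no band.

If you must use snap-caps, test several from each lot against glass at 30°C, with equal fill and shaking. Keep only lots that agree within replicate variation, and record their numbers, since lots of one product can differ. The evidence comes from one laboratory, but adjacent glass and plastic lanes will check your own tubes.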